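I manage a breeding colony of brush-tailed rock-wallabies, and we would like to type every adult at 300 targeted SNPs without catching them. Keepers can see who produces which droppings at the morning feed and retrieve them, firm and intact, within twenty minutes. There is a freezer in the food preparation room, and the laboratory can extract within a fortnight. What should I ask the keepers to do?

Ask them to shake each pellet straight away in a roomy tube holding your extraction kit's starting volume of lysis buffer, keeping the pellet intact. They should then remove it and freeze the liquid at −20°C. Extract from that liquid alone.

Shaking washes off the host cells on the surface. Merely soaking achieves little, and freezing pellets to shave later can cost most of your loci. The evidence comes from koalas, so first check uncalled loci and genotype agreement using duplicate pellets from a few wallabies.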